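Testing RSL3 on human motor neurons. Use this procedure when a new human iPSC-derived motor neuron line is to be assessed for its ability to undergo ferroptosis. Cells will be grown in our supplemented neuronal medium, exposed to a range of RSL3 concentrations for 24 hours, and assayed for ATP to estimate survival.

1. Look for β-mercaptoethanol (BME) in the recipe. It protects mixed mouse motor neuron cultures against RSL3 despite antioxidant-free B27, so survival alone cannot establish resistance.
2. If it is present, compare RSL3 curves with and without it, using antioxidant-free B27. Labs' results differ, and protection is not established in human neurons.
3. Replace all medium and use matching drug diluents, since topping up leaves BME behind.
4. Give each medium blanks, vehicle and RSL3 plus 1 µM ferrostatin-1, to distinguish ferroptosis from withdrawal damage.
5. Omit BME during treatment if it reduces killing and ferrostatin-1 rescues the BME-free cells.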